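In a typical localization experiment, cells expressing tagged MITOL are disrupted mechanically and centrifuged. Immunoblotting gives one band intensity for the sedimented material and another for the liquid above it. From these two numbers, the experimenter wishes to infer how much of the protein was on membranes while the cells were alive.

Let m be the membrane-bound share in life, and let d be the portion of it that detaches during handling. If all membranes are recovered, the pellet share is m(1 − d), and the soluble share is

s = (1 − m) + md.

Reading s as cytosolic protein assumes that d is zero. For tagged MITOL, d can be substantial despite four transmembrane segments, and it has no known fixed value. One measurement cannot determine both unknowns. Nor can TOM20 supply d, since it can remain behind.

We must therefore try to reduce d without altering m. The suspected cause is continuing p97 activity, so add its inhibitor NMS-873 at 10 µM to the cold lysis buffer only. Remove nuclei, sediment at 3,000 × g and then 100,000 × g, and compute s as final supernatant over all three fractions, using equal cell equivalents and checking recovery.

A matched vehicle sample has the same m, so

s(vehicle) − s(inhibitor) = m[d(vehicle) − d(inhibitor)].

A positive difference suggests detachment after lysis. The inhibitor's independent effect remains unproven and d may not reach zero, so check m by imaging intact cells.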